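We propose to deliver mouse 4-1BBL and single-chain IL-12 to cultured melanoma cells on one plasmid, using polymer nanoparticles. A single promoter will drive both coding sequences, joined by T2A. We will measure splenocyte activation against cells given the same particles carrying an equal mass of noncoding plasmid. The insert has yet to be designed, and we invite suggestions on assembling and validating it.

Innate stimulation by particles or DNA is the familiar criticism, and your noncoding control covers it. The open issue is how to arrange a membrane-anchored product and a soluble one that are made in the same pass along a message. Designers usually choose by which end can tolerate leftover linker residues. Yet translating the soluble product first can keep a type II partner off the surface, for unknown reasons that may involve the ribosome's prior engagement with the translocon.

You will be tempted to put 4-1BBL last, since its C-terminal domain binds the receptor. Doing so can cut displaying cells roughly a hundredfold while sparing IL-12, and you would underestimate the combination.

I recommend specifying ligand first. The evidence is limited, but it concerns this very pair. Join the Kozak sequence to complete 4-1BBL, without an added leader or a stop codon, then add T2A and IL-12, retaining the signal peptide of p40 but not p35. Validate by surface staining and ELISA at two days, alongside separate plasmids at matched DNA mass. Co-culture activity may be severalfold below that reference. If so, immunoblot for uncleaved protein, but don't reject a well-expressed ligand-first construct on that assay alone.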